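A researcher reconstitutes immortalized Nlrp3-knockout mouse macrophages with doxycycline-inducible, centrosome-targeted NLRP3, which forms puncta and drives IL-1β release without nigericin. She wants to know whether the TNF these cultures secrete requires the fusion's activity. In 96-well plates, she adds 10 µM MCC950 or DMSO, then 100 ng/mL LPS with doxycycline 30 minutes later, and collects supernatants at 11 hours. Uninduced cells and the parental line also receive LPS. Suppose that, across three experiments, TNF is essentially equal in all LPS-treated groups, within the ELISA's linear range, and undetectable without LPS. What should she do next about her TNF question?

The question is whether TNF secretion requires the fusion's activity, so the test is whether TNF persists when that activity is absent. LPS induces TNF through TLR4 and NF-κB, and the protein leaves by conventional trafficking and shedding, without needing caspase-1. Equal secretion is therefore plausible, provided at least one comparison truly removes the activity.

The inhibitor alone would not establish that. MCC950 stabilises inactive NLRP3, and a fusion forced to cluster at the centrosome might escape it. Uninduced cells are also imperfect negatives, because doxycycline-responsive promoters can leak. The parental line, however, is the Nlrp3 knockout that never received the construct. It has no fusion to leak or resist inhibition, yet it makes just as much TNF, which disposes of both objections.

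Next comes the possibility that differences between cultures conceal a contribution. Immortalized lines drift during selection, doxycycline can affect mitochondria and inflammatory signalling, and pyroptosis could cut secretion short in induced wells. But uninduced cells match their parent, and the MCC950 and DMSO wells match at the same doxycycline exposure. Some small cancellation of effects remains conceivable, although it could not explain a full response in cells lacking the fusion.

Finally, 100 ng/mL LPS is a strong stimulus, and much of the TNF probably accumulates before the fusion is fully expressed. An 11-hour collection could therefore miss a modest late effect. That would matter for a study of whether NLRP3 fine-tunes TNF under weaker stimulation, but she asked what the secretion in these cultures requires. The readings lie within the linear range, excluding an assay ceiling, and their disappearance without LPS identifies the stimulus.

She should conclude, with high confidence after three concordant experiments, that TNF secretion under these conditions depends on LPS and does not require the fusion's activity. Her next step is to write that down, resting the claim on the parental comparison, and close the question without another experiment.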